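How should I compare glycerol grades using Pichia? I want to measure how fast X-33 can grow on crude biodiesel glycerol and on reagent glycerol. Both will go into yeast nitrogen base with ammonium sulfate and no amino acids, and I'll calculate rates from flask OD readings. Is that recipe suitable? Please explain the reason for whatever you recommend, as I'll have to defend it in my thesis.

Include histidine, and run cultures without it alongside. X-33 grows more slowly when histidine is dropped from synthetic complete medium. That effect isn't established in minimal or glycerol media, but if it carries over, your recipe would understate what the strain can do.

The cause is unproven. X-33 comes from the histidine auxotroph GS115, and has glycine at position 557 of the biosynthetic enzyme His4, where their ancestor Y-11430 has a conserved cysteine. This may partly disable the enzyme. Over 70 other mutations inherited from GS115 could also contribute, so present His4 as a possible explanation.

On each glycerol, grow replicates of X-33 and Y-11430 with and without histidine. Sample frequently enough to separate lag from the exponential slope of ln(OD) against time. Improvement in X-33 alone shows a limitation specific to it, while equal improvement suggests a general nutritional effect. No dose is established, so see whether more helps further.

Compare the grades with the same histidine supplement in both, and keep your original recipe only if histidine brings no benefit.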